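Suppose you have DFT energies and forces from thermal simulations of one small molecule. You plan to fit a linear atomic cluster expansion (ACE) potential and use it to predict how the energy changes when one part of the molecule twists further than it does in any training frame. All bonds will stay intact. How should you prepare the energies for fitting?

**1. Most people would subtract the mean energy. What can go wrong?**
Beyond its training range, the model can predict an unphysical energy drop, as it does for azobenzene's central torsion.

**2. What should you do instead?**
Fix the one-body terms to isolated-atom energies computed with your DFT settings. Subtract their sum over all atoms, leave the result uncentered, and fit energies and forces together. This helps azobenzene for reasons still unsettled, so check your own twist against DFT.

**3. What if test error rises slightly?**
Accept that and keep the atomic references.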